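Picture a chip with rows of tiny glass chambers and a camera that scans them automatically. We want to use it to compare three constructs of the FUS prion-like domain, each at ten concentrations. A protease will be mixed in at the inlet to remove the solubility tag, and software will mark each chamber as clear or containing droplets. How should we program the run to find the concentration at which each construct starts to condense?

Set the scoring scan for 12 hours after the protease meets the protein, and keep the chambers sealed until then. That matters more than any camera setting, because the purified FUS domain can sit clear for roughly 10 hours after losing its tag and still go on to form droplets.

Why so late? The likely reason is that starting a droplet means crossing an energy barrier, so even a supersaturated solution has to wait. Scan at one hour and your software will correctly report an empty chamber, but you will have no grounds for calling that concentration below the threshold. A better camera cannot find droplets that have yet to form.

Now for the practical details. Mix in protease at 1 µM and close each chamber immediately, because a tiny volume concentrates quickly as it dries. Confirm cleavage off the chip after about half an hour, and hold the stage at 20°C.

Then scan the rows in the order you filled them, each at an age of 12 hours, and report the lowest positive concentration for each construct as its apparent 12-hour threshold.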